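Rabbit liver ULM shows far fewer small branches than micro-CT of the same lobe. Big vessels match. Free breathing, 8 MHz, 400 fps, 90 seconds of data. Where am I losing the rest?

My best bet is breathing, compounded by a short acquisition. Large vessels collect enough bubbles to survive misregistration, while small branches may see only a few in 90 seconds. I'd check these in order:

- Respiratory motion moves the liver by millimeters, partly out of plane. Use tissue frame correlation to keep only end-expiration, register within and between breaths, then apply those displacements to the localizations. If branches appear despite fewer frames, motion is a major loss.
- Sampling may be too short, since gating could leave only 30 to 45 seconds. Plot detected vessel length against accumulated time. If it is still climbing, record longer.
- Processing may be discarding slow bubbles. At 1 mm/s, a bubble moves only 2.5 µm per frame and looks like tissue to an SVD filter. Lower the cutoff on quiet segments, allow tracking gaps of two or three frames, and relax any minimum displacement rule. Recovering coherent slow tracks confirms it. If frames hit a detection cap in your code, dim bubbles may be lost too, so rerun without it, watching for false localizations.
- Bubbles may be overlapping, especially with sinusoidal signal masking small branches. If the filtered movie shows continuous speckle instead of separate spots, try later frames or halve the dose.

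For the next rabbit, use a dilute, steady infusion, a clamped probe and an MI around 0.1, and collect 5 to 10 minutes. Keep 400 fps. If gating is insufficient, ventilate with brief end-expiratory holds, if your protocol allows. If slow flow is still missing, try amplitude modulation, which doesn't depend on bubble movement.

Before rescanning, make sure the comparison is fair. Crop the registered CT to a slab matching your elevational beam width, probably 1 to 2 mm, because a thicker projection includes branches you never imaged. Casting pressure can also distend vessels that carried little flow in vivo. Then score recovery by diameter and depth. Loss mainly at depth points to attenuation, while loss throughout fits the causes above.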